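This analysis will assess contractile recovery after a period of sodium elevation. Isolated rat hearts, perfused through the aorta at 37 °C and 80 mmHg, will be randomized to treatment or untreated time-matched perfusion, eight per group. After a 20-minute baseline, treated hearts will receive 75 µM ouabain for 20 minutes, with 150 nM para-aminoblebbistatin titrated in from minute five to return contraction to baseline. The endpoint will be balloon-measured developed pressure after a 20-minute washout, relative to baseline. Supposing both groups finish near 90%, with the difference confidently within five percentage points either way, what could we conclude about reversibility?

I first wonder what para-aminoblebbistatin does once its job is finished. It enters cells and could linger in tissue or tubing, continuing to inhibit myosin. That would matter if the treated hearts recovered poorly, because residual drug could be mistaken for injury. Here, though, they match the controls, so there is no deficit for it to explain. Its inhibition is reversible, and 150 nM is low against the micromolar concentrations usually needed for strong suppression.

Ouabain could mislead in the opposite direction, with residual inotropy propping up a damaged heart. For that to change my reading, enough would have to remain after 20 minutes to offset injury or lingering myosin inhibition, and to do so within five percentage points. The dominant rat cardiac sodium pump isoform binds ouabain weakly and releases it quickly, which is why such a high dose is needed. The minor high-affinity population releases it more slowly, so I can't exclude a small residual effect, but a large, neatly balanced cancellation is less likely than recovery. A pressure trace that has settled by the end of washout would reinforce that.

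The buffer and balloon also take a toll, since crystalloid perfusion causes oedema and gradual rundown. Both groups experience those for the same time, however, and a decline of about 10% over an hour is unremarkable. I would keep balloon volume fixed and look at end-diastolic pressure and heart rate alongside developed pressure.

I would conclude that the treatment's effect on developed pressure is reversible within 20 minutes of washout, with any remaining deficit relative to controls smaller than five percentage points. The shared fall to 90% is best explained by ordinary rundown. That conclusion covers contractile recovery after this 20-minute combined exposure, while showing that intracellular sodium or metabolism had also normalized would require measuring them.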